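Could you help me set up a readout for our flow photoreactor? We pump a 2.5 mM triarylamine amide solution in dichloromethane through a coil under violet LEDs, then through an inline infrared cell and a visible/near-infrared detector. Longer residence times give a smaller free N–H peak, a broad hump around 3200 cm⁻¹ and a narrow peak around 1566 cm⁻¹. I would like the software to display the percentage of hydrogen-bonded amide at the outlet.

The pair at 3200 and 1566 cm⁻¹ points to oxidised material, since ordinary stacks absorb near 3290 and 1655 cm⁻¹. A few percent of radical cations can change the spectra of several times as many molecules, apparently by mixed-valence association with neutral ones. Your display can therefore show only a maximum, even if you know the radical content.

1. Run an LEDs-off baseline at every residence time, matching temperature and feed age.
2. Compute α = 1 − A/(cℓε) from the free N–H area, total concentration, path length and integrated molar absorptivity of dissociated neutral compound.
3. Label LEDs-on values "at most". Do not subtract the radical percentage or count the hump as bonded N–H.
4. Plot normalised N–H loss, 1566 cm⁻¹ intensity, 820 nm absorbance and promptly measured, TEMPO-calibrated EPR against residence time. Matching curves mean oxidation may explain the loss.
5. Claim assembly only if the stack bands exceed their baseline and prompt scattering measurements agree.

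These assignments rest on limited evidence, so use step 4 to check them in your solvent.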